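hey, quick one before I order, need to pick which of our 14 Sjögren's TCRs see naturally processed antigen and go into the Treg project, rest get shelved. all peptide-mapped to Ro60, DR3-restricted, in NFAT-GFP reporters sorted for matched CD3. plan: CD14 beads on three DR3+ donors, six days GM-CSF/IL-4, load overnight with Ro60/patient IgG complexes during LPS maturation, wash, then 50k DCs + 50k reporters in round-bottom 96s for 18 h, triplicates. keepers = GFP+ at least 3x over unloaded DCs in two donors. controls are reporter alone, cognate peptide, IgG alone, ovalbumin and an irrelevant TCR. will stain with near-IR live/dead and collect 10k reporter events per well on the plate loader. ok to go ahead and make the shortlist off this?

GFP tells us that a TCR met its peptide on DR3, but it cannot tell us where that peptide came from. Since the shortlist rests on a ratio, we need to think about what lights up both the loaded and unloaded wells.

On the loaded side, IgG or LPS-matured DCs might stimulate reporters nonspecifically, but IgG alone, ovalbumin and the irrelevant TCR should expose that. DCs are autofluorescent in the GFP channel, although scatter separates most of them and the irrelevant TCR wells reveal what remains. Matched CD3 and cognate peptide cover differences in receptor expression and reporter function.

The unloaded wells are harder. Ro60 is a ubiquitous self protein, so the DCs already contain it, and cells dying during six days of culture supply more. Autophagy and uptake of debris can both deliver it to DR3. A sensitive TCR could therefore respond to naturally processed Ro60 before we add any. Imagine it gives 25% GFP-positive cells unloaded and 50% loaded, while a weaker receptor goes from 1% to 4%. We would keep the weaker one and shelve the one that sees physiological amounts of antigen, possibly our best Treg candidate.

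Would the controls rescue it? Reporter alone and the irrelevant TCR would show that its baseline is high, but could not separate Ro60 recognition from reactivity to something else on the DCs. The ovalbumin and IgG wells contain the same endogenous Ro60, as does every donor, so the rule could reject it consistently.

I would make two changes before ordering. First, add unloaded DCs from the same donors with Ro60 knocked out at the monocyte stage, confirming protein loss. Second, also keep any TCR whose loaded or unloaded response is threefold above that depleted baseline, holding unresolved high-baseline receptors rather than shelving them. I cannot say how much endogenous Ro60 these DCs will present, but I am fairly sure the current rule risks discarding exactly the receptors you want.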